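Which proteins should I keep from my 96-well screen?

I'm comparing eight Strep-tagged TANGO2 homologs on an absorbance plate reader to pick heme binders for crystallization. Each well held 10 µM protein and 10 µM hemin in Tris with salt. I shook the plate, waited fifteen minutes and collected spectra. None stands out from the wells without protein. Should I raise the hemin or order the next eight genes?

Keep all eight for now. A fifteen-minute endpoint can miss this family on any instrument, because the Soret band may take upwards of four hours to emerge with ferric hemin. A quick concentration series has the same weakness. Reductant can bring the band forward and strengthen it.

Give every homolog paired wells at your present concentrations, one with 5 mM fresh DTT and one without. Include buffer, protein-only and hemin-only wells for both conditions. These must sit on the same plate throughout, since DTT can alter heme in air.

Use equal volumes in a UV-transparent plate, seal it against evaporation, and keep it dark at about 20 °C. Read 300–600 nm at the start, after half an hour, and every hour through hour six. Blank everything against buffer, subtract both controls, and look for growth around 412 nm.

Titrate any hits in their better condition, waiting until their plateau time, and check them against a nonbinding protein. Little is known about how rates vary among homologs, so judge each by its own trace.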